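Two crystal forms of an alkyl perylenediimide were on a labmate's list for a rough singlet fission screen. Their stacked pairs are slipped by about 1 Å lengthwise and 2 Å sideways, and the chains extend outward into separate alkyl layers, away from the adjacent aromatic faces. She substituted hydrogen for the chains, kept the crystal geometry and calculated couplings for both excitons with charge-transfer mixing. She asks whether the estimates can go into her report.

Most people would begin with hydrogen caps, and here that choice is sound. The frontier orbitals have nodes at the imide nitrogens, so removing the alkyl groups saves considerable time while hardly disturbing the chromophore.

The shortcut becomes unreliable when a chain lies over its neighbour's π core, as tends to happen with a lengthwise slip near 3 Å and very little sideways slip. Cutting the chain then removes a contact that can change the coupling up to about twofold, and at least an ethyl group must stay. Her structures show a different arrangement. The lengthwise slip is short, the sideways slip is large, and the chains sit in their own layers. Trimming them has removed no such contact.

She can report the values as approximate couplings, stating the caps and geometries she used. Longer caps and full-chain reruns are unnecessary for this screen. As with any estimate of this kind, a difference of a few meV should be read as a tie, while a large difference is a reasonable guide to which form deserves attention.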